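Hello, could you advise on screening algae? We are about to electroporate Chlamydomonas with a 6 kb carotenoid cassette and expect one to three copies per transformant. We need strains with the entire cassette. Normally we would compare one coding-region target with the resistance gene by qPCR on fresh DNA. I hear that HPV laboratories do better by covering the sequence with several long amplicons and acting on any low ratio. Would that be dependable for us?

It is worth adopting, though it will have to earn your trust in algae. Your present test passes a cassette with a missing promoter or terminator as long as the two targets survive. The equivalent shortcut loses about one cervical HPV integration in four, and broad coverage reduces that to fewer than one in ten. I would expect you to gain too, but would not promise those numbers.

Here is my plan. Cover the full cassette with overlapping 1–2 kb amplicons, using hydrolysis probes and individual standard curves. Resist shortening them, as that opens gaps. Express each against the resistance gene, and let the lowest ratio decide.

Try 0.9 as the threshold on about ten replicates of intact plasmid in untransformed algal DNA. Long GC-rich products may amplify badly, so fix any low control first. Then sequence junctions from a set of passing and failing strains, including a known truncation if you have one.

If the calls hold up, screen the rest and keep single-copy strains with no drop, where a second copy cannot cover for missing sequence.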